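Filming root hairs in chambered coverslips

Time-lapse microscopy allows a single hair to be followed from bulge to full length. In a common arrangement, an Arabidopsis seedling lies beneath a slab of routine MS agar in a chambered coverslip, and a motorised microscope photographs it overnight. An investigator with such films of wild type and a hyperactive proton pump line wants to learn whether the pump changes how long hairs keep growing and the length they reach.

Film both genotypes under slabs containing 10 mM MES as well as the customary 0.5 g/L, all at pH 5.7. Like a plate, a weakly buffered slab is acidified by hyperactive roots, whose hairs then stop early and can finish shorter despite a faster start. Stronger buffer can reverse the length ranking, so routine slabs alone may make the pump seem inhibitory. Using seedlings of equal age, track about ten hairs per genotype and medium until growth ends, allowing eight to ten hours. A shortfall confined to weak buffer points to acidification of the slab.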